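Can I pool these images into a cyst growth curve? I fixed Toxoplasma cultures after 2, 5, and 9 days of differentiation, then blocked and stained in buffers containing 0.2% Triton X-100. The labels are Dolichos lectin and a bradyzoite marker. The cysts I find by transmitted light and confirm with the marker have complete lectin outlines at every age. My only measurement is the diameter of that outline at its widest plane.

Rejecting these images because of the Triton would cost you good data. Detergent misleads when you are locating a membrane-associated protein such as GRA5, which even continuous mild saponin can strip from older cysts, mimicking inward movement. That question calls for a brief saponin pulse and detergent-free staining.

You are measuring only the wall, whose sugars bind the lectin and are clearly labeled at every age. Keep your protocol, since a pulse would probably hide your day-2 outlines. Measure the diameters, summarize them by independent culture, and plot them against age.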